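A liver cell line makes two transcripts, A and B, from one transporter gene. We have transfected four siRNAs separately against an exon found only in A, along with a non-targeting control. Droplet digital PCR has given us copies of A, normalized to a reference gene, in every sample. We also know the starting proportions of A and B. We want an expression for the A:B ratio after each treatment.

Start with a copies of A and b of B. Treatment leaves aT and bS, where T and S are levels relative to control. The new ratio is therefore (a/b)(T/S).

Setting S = 1 requires that B stay put. Yet an siRNA matching only A often reproducibly raises or lowers B, usually by less than A changes. The direction depends on the siRNA, so S cannot be deduced from T or borrowed from another treatment. Count both transcripts for every siRNA across three independent transfections, then calculate each T/S.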